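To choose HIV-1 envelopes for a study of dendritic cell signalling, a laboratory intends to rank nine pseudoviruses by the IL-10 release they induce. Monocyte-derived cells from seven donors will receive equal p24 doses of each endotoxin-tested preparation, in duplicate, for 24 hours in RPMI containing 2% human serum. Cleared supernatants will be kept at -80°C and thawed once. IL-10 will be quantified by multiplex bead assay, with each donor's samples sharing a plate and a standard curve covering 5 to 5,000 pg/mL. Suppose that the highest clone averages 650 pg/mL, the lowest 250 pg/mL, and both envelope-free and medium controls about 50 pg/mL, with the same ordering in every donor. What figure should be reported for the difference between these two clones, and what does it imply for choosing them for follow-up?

Let's start with what the instrument sees, which is fluorescence from detection antibody held on an IL-10 capture bead. Heterophilic antibodies in human serum could bridge that pair without IL-10, and matrix effects could suppress the signal. But every well has the same 2% serum, and both controls read about 50 pg/mL. To explain our gap, interference would have to add 400 pg/mL in an envelope-specific way, and there is no good reason for HIV envelope to bridge two anti-IL-10 antibodies. Both clone readings lie well inside the curve, and shared plates and a single thaw keep handling comparable. With no real difference in secretion, we would expect the clones to read alike.

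Could something else in the preparations stimulate the cells? Endotoxin has been checked, and envelope-free particles match medium, so shared contaminants are an unlikely explanation. Equal p24 matches particle input reasonably well. Envelope per particle may still differ, but that concerns why one pseudovirus is more active and does not undo the ranking we asked for.

We should report that the highest clone induced 2.6 times as much IL-10 as the lowest, 650 versus 250 pg/mL, a difference of 400 pg/mL with the same order in all seven donors. Subtracting background gives 600 versus 200, or threefold, if labelled that way. These two are sensible high and low inducers to take forward, remembering that the low one still reaches five times background.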